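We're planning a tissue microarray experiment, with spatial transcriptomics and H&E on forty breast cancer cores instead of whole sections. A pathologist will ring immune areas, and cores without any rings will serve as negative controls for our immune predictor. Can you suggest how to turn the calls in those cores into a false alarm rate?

Have a second pathologist blindly grade the strong calls in those cores before you count them. Breast cancer tissue with no immune outlines can still hold infiltrates, and detecting them inflates your apparent false alarm rate. Mix H&E crops of those calls with equally many random spots from the same slide, plus ringed spots, concealing groups, predictions and rings. Collect infiltration grades of 1–3 and test whether the calls exceed the random spots with a one-sided Wilcoxon rank-sum test. Keep ringed areas positive, and calculate your rate with confirmed infiltrates removed from the controls.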